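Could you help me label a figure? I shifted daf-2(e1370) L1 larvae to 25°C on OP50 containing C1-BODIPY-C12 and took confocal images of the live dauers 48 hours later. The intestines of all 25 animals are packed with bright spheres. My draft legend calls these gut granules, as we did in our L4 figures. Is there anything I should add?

Change the legend to "C1-BODIPY-C12-labelled lipid droplets in live day 0 daf-2 dauers, fed dye from L1". What this dye shows depends on stage. Gut granules are brightest in L4 larvae, but in newly formed daf-2 dauers the bright spheres are predominantly droplets.

Before submitting, image daf-2; glo-4 dauers, which lack gut granules, at the same age with identical dye and settings. If the pattern persists, granules contribute little. If the spheres vanish, they were probably granules, and you should show droplets by fixed staining.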